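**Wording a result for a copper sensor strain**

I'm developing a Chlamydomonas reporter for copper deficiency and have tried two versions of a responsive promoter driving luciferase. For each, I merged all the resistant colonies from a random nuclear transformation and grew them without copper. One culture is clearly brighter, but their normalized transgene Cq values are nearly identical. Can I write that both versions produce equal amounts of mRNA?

Writing "equal mRNA" could mistake shared background for equal expression. Merged colonies are often mostly silent, which can blind RT-qPCR before it affects luciferase.

Assay around 160 individual transformants for each version without copper. Should few respond, confirm the five most active per version and use their RNA. Describe that comparison as covering selected clones, and give the responding percentage separately.

That percentage varies by lab and construct, from below 5% to roughly 80%, and the masking effect isn't firmly established. Check your Cq values against untransformed and no-reverse-transcriptase controls.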